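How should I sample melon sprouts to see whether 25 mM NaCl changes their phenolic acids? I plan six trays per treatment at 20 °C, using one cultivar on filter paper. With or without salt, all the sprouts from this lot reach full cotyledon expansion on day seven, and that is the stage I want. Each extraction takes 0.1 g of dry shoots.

Best answer: Whenever many individuals go into one tube, ask whether they include distinct groups. A strong response in one group can be watered down, or cancelled, by the rest.

In melon, the trouble comes with uneven germination. Sprouts reaching the same stage a week apart can differ in phenolics more than salted and unsalted sprouts do, and can respond differently to salt. Such lots need their early and late cohorts analyzed separately.

Yours, however, are all ready on day seven in both treatments. You have no late cohort to blur the response, and none for salt to enlarge.

So take the ordinary approach. Cut all the shoots that day and make one pool per tray. Weigh, freeze, freeze-dry and grind each pool, extract 0.1 g, and compare the treatments with six replicates each.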